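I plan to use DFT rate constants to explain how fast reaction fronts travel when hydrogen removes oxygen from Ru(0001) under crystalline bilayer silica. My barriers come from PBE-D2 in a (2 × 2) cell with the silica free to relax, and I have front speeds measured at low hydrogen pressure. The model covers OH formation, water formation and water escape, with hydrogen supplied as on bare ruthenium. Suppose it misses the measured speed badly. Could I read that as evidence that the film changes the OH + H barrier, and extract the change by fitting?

No. At low hydrogen pressure, the modeled front speed responds to hydrogen entry. Water formation and escape do not affect it, provided they outpace OH formation.

First add hydrogen's passage through each silica layer, taking the path's highest point as the transition state for adsorption and desorption.

Next, test the assumption of a freely moving film. Repeat the nudged elastic bands for entry, reaction and escape with every film atom's x and y fixed as optimized on the unreacted surface, leaving z free. This raises the OH + H barrier by roughly 0.7 eV, yet the modest acceleration of hydrogen entry can matter more to your front.

Solve the model with each set of constants. Then vary each step, scaling forward and reverse constants together. Expect both sets to need hydrogen adsorption and desorption about 1000 times faster to approach experiment. That factor is a fit for this system and doesn't identify a cause.

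Leave the OH + H barrier unfitted. If the two predicted speeds support different explanations, report both complete pathways. Otherwise, report one with the barrier spread.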